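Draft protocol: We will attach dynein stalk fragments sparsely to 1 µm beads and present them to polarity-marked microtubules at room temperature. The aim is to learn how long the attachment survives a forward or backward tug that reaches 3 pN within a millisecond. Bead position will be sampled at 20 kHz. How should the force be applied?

Comments: Rapid loading can leave its mark on a bond's lifetime. With this fragment, trap jumps produce a directional bias that slow ramps don't, possibly through the loading spike, so claims about its grip in general need ramps. That misleads only when jump results are taken to describe other kinds of loading. Here survival after a millisecond tug is the quantity wanted, so jumps are the right tool.

1. Calibrate the stiffness and choose offsets giving 3 pN.
2. Jump the trap between them within the specified millisecond.
3. Time each attachment until release.
4. Report survival after the tug separately for each direction.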